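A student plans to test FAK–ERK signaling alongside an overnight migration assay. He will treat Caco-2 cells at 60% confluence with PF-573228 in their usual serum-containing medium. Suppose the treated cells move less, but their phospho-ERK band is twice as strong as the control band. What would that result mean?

1. What would most people try first?

They would replace the inhibitor. Yet active PF-573228 at 10 µM can raise phospho-ERK in subconfluent Caco-2 cells in serum.

2. What would show that FAK was inhibited?

A drop in pY397 relative to total FAK would show it, whatever ERK did.

3. What should he do before explaining the slower movement?

Since labs get differing ERK results, he should confirm his own, blotting phosphorylated and total FAK and ERK at one hour and at the endpoint, under assay conditions with time-matched vehicle controls.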